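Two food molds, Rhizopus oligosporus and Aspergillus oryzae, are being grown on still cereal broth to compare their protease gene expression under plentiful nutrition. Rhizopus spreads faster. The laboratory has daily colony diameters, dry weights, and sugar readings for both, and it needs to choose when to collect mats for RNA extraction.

Begin with the supply. A dish of area A, filled to depth h with free amino acids at concentration C₀, holds AhC₀. If a mat covers fraction f and has removed a net amount q per unit of mat area, the fraction left is

R = C/C₀ = 1 − qf/(hC₀).

The supply therefore runs out at f = hC₀/q, which in shallow broth can come well before the dish fills. Because q varies with species and age, equal coverage need not give equal R. Weight cannot reveal R either, since growth can continue after exhaustion, and sugar is a separate pool.

R must therefore be measured. Fix the batch and depth, sample each mold across 10–80% coverage, and assay free amino acids in filtered, deproteinized broth. Divide by the uninoculated value. Schedule harvests where R is about 0.5 or higher, verify every dish, and compare molds at similar residual concentrations.

That threshold is not established for these molds. Check protease transcripts at an earlier stage, and follow another nutrient if it runs out sooner.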